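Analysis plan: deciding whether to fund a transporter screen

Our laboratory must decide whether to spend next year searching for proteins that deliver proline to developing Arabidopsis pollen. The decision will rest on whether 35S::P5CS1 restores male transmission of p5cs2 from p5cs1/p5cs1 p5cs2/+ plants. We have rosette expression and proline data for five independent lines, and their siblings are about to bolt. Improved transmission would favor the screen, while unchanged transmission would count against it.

Base the decision on plants given 100 mM NaCl (5.84 g per liter) twice weekly from first flowering until crossing ends. Despite strong rosette values, 35S-driven P5CS may fall silent in flowering plants. Plain watering could thus cancel the screen without testing its premise, and excluding silent lines could eliminate all five.

We will first establish eligibility. Wild type, untransformed mutants and transgenics will each be grown with and without salt, with at least three inflorescence proline samples per group. A salted line qualifies if it clearly surpasses the salted mutant and nears unstressed wild type. This accounts for salt's effects on native metabolism and verifies a treatment supported by only one laboratory. Negative results from other lines will be recorded as uninformative.

We will next cross flowers formed under treatment onto wild-type pistils, reducing the dose if salted wild-type pollen is abnormal. Transmission near half will indicate full rescue. Transmission near zero will count against the screen only after we have tested a tapetum driver, with pollen-specific expression as the positive control.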